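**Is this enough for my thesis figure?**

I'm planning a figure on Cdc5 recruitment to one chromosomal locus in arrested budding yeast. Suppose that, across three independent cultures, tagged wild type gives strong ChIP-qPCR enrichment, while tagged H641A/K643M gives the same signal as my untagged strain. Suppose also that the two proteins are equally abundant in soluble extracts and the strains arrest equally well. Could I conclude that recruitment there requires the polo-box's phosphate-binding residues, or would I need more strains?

Most people would plot the mutant beside the wild-type and untagged controls, show the Western blot, and draw exactly that conclusion. In your case, that is right.

This allele, the pincer mutant, causes trouble when it leaves signal behind. At cohesin sites in G2/M-arrested budding yeast, it retains around 50–70% of normal enrichment, even though recruitment relies almost completely on the polo-box binding Scc1. Someone seeing that remainder could wrongly propose a second pathway. There, you would use W517F/V518A/L530A or W517F/H641A/K643M to remove nearly all the signal, and confirm with alanine substitutions in Scc1.

In your scenario, the mutant already matches the untagged strain at normal protein levels. A stronger allele would have no detectable recruitment left to remove, so you can finish the analysis in the ordinary way.

1. Calculate percent input for each culture. With near-perfect primer efficiency, this is 100 × 2^(adjusted input Ct − IP Ct), where the input Ct has been corrected for the fraction of chromatin you saved.
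2. Plot all three cultures for each strain. Average technical qPCR wells first, because the culture is your independent replicate.
3. Report the difference between mutant and untagged signal with its confidence interval. This tells readers how much binding could have escaped detection.
4. Show the soluble-protein blot with a loading control, along with the arrest counts. These address whether the signal fell because of scarce protein or a different cell-cycle stage.
5. Limit the claim to this locus and this arrest. Naming the protein that Cdc5 docks on would be a further claim, for which you would want mutations in that partner.

With those results, use the strains you have and write that detectable Cdc5 recruitment to this locus requires the phosphate-binding residues of its polo-box.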